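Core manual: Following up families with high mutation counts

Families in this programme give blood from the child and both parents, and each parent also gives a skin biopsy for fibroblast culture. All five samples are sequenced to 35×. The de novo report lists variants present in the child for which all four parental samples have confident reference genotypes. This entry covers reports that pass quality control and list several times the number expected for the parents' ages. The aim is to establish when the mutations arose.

The parents' fibroblasts also lack these variants. Inherited alleles can look new when a parental blood clone has deleted them, but they would remain heterozygous in skin. Interpret the excess as usual.

1. Phase the calls, because a significant departure from the normal 77% paternal share helps locate their origin.
2. If one parent contributes the excess, examine signatures, preconception chemotherapy and biallelic repair defects, since this suggests germline mutation.
3. If phasing is balanced, look for surplus allele fractions below 0.4, which suggest mutation after fertilization, possibly in the child's blood.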